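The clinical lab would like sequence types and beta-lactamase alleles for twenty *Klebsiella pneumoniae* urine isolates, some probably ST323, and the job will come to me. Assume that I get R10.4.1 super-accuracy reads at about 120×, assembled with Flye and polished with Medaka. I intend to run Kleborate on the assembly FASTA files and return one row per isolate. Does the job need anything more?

Seeing ST323 beside R10.4.1 reminds me of a problem in SNP calling. When those reads are mapped and passed to Clair3, some real variants come out as heterozygous, and `--haploid_precise` leaves them out of the results. If I were deriving transmission distances that way, I would consult a second caller before trusting missing sites, validate against Illumina and check borderline clusters with polished assemblies.

My inputs here, though, are the assemblies themselves. Flye builds the contigs, Medaka polishes them, and Kleborate compares them with known alleles. Clair3 never touches the data, so its filter has no opportunity to remove anything. Nor is there a step at which an unreported position gets filled from a reference genome. A second SNP caller would be guarding a stage that this analysis doesn't have.

Deep, polished assemblies suit this kind of typing. I'll do my routine checks of completeness and contamination, run Kleborate, look over any inexact allele matches as usual, and send the lab its twenty rows.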